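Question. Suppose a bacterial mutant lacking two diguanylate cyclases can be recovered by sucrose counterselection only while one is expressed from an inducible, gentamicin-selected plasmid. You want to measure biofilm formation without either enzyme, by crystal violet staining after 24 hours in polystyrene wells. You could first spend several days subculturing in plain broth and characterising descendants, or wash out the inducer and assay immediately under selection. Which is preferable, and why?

Model answer. The only evidence that these cells need the supplied gene comes from the procedure for making them. A selection reports what can be recovered under its own conditions. Skewed recombination or a small competitive handicap could conceal a viable genotype, and sometimes the failure is never explained.

Assaying immediately accepts the plasmid's costs without establishing any need for it. Leaky cyclase expression would draw biofilm toward the single mutant's value, understating the effect of losing both enzymes. Gentamicin and plasmid burden could raise or lower it.

The first route is preferable because it may cure the plasmid, although success must be tested for each mutant. Freeze the starting strain, passage independent cultures at 1:1,000 daily, and replica plate to find the earliest sensitive clones. Confirm the deletions and plasmid loss by PCR. Sequence the parent, intermediate and cured clones, since a mutation acquired during construction will be shared by every clone. If one appears, express the intact gene in the cured strain, where impaired growth would suggest suppression, and check whether disrupting it alone alters biofilm. Reserve depletion for a mutant that cannot lose the plasmid, is very sick or requires a suppressor. Otherwise, assay biofilm and growth beside plasmid-free controls, without gentamicin or inducer.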